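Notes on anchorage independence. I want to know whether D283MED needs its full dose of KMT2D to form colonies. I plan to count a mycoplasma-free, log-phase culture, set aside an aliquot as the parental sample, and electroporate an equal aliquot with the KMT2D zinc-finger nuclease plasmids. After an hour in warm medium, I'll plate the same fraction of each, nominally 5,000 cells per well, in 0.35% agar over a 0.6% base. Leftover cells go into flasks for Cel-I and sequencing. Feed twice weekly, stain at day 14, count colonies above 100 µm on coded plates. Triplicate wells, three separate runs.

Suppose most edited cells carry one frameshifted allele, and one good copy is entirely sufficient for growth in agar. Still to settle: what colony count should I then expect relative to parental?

Electroporation opens membranes to admit DNA, and it commonly kills a substantial share of cells, very roughly 20–70% depending on the line and settings. An hour in warm medium won't replace them, and some survivors will die later. My count comes before the pulse, and the parental aliquot is never pulsed, so equal fractions contain unequal numbers of viable cells. Off-target cuts might add some toxicity, but scattered mutations in a pool should matter much less than this direct loss.

I should therefore expect clearly fewer colonies than parental even though one KMT2D copy is sufficient. If half the cells survive, I'll get about half the colonies, or fewer if stressed cells lag below 100 µm. Coded plates and three runs will preserve that bias, which would look like haploinsufficiency.

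I'll instead electroporate the control with an inactive nuclease, let both cultures recover for several days, confirm editing, and plate 5,000 freshly counted viable cells per well. Then the counts should be about equal.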